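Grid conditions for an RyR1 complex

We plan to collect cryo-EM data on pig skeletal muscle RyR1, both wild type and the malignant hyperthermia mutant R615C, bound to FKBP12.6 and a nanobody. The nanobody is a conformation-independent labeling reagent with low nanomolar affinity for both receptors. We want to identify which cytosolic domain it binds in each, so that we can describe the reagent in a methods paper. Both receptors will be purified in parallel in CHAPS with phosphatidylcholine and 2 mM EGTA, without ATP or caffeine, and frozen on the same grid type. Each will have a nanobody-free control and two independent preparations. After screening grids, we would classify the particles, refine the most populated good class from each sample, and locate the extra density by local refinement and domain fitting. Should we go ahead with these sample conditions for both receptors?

Could the two receptors end up in different states on the grid? EGTA without ATP or caffeine favors closure in a membrane, but detergent can shift gating, and R615C opens more readily than wild type. Its largest class could therefore be open while the wild type stays closed. That would matter if you were inferring resting activity or using a nanobody that recognized only one state. Your reagent binds independently of conformation, so either class will show which domain carries it.

Occupancy should also be good. At usual grid concentrations, binding sites are far above a low nanomolar dissociation constant, and an ordinary molar excess should nearly fill them. FKBP12.6 is similar in size to a nanobody, but it will also appear in each receptor's matched control. Local refinement and domain fitting will accommodate movement of the cytosolic shell, and the independent preparations will show whether the extra density is reproducible.

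Yes, go ahead with these conditions for both receptors.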